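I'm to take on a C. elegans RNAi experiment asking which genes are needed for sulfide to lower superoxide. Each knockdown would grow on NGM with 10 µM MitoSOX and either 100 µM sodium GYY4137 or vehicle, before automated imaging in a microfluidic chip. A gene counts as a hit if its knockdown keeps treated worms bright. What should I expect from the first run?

I could get dark treated worms across every knockdown. GYY4137 can quench MitoSOX when both sit on the same growth plate, and imaging in a chip won't undo that. I might then conclude that none of these genes matters, when I had never measured superoxide properly. An empty-vector control wouldn't save me, because it would face the same problem.

So I need plates with bacteria and no worms first. I'll set up donor and vehicle, each with and without MitoSOX, keeping the screen's order of additions and its timing. After subtracting the respective unstained backgrounds, I'll see whether the donor costs me fluorescence. If the stained control is too weak to tell, I'll oxidize both stained sets alike.

With no loss, I can run the screen and verify any near-dark animals separately. With a loss, I'll pilot dosing, washing and then staining. I can't assume that works, given possible leftover donor and a response that may fade. I'll hold the screen until that pilot, or else an independent sensor, is validated with this donor.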